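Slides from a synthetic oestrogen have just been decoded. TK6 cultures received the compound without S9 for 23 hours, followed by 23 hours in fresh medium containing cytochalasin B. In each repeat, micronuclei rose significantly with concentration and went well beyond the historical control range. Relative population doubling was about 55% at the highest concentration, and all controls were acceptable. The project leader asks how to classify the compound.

Classify it as positive without metabolic activation, using the data you have. The reasoning follows from what must happen before anything can be scored.

A lost chromosome or broken fragment becomes a micronucleus only when its cell goes through mitosis. A compound that stalls the cycle may therefore leave too few cells dividing during treatment to reveal its effect. This is the suspected, though unconfirmed, reason why oestradiol can look inactive after one day, and a negative for a similar compound would need a 48-hour exposure plus recovery.

That sequence of events hides a response. Your cultures already show one at 23 hours, so the exposure was evidently long enough, and another day would not alter the call.

Apply the ordinary criteria. The increase is significant, follows concentration, exceeds historical limits and repeats. Relative population doubling, calculated as 100 × treated doublings/control doublings, remains above the roughly 50% target, so toxicity is acceptable. State the exposure time and effective concentrations alongside the classification.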